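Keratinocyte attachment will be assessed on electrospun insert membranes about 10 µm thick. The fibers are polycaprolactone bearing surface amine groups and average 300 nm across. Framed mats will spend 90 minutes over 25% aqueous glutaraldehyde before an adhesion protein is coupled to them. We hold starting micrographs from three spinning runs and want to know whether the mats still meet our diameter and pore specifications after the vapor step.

We will expose the framed mats as planned and compare their fibers directly with the starting images. No additional layer is needed. Humidity above glutaraldehyde solution threatens fibers that swell and soften in water, such as gelatin. For those, a thick polyvinylpyrrolidone fiber backing appears to absorb moisture and can be dissolved after mounting. Our fibers are polycaprolactone, which is insoluble in water and absorbs very little, so that route to fusion is absent.

Exposure will take place at room temperature in a closed container within a fume hood, with container size and mat area fixed. For each spinning run, we will measure about 100 fibers before and after treatment, sampling several fields at one magnification. Pore openings will be measured with the same thresholding rule throughout.

Each run will count as one replicate. We will report the mean changes with confidence intervals and judge the treated mats against our specifications. Those that pass will proceed to protein coupling, quenching, washing, and mounting, with the frames providing support during handling.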